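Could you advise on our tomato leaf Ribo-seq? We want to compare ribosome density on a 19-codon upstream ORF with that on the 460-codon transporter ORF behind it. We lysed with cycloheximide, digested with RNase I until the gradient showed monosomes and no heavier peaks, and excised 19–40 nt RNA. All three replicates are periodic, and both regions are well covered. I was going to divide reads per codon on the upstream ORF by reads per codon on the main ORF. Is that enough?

Your gel slice reaches down to 19 nt, so the calculation you propose is appropriate. This comparison becomes doubtful when a library holds only 27–36 nt fragments. That window misses the 21–25 nt footprints attributed to ribosomes with a vacant A-site, which can be enriched near start codons, and so it probably undercounts a short upstream ORF. Your slice collected both sizes, and your digest left no disome peak to discard.

Go ahead as follows.

1. Calibrate a P-site offset for each read length, keeping the periodic lengths throughout your window.
2. Count the P-sites in each ORF.
3. Calculate (upstream count ÷ 19) ÷ (main count ÷ 460) for each replicate.
4. Report the mean and spread, together with the digestion conditions and gel window.

You need neither a correction factor nor new libraries. Labs disagree about how common short footprints are and where they gather, so look at their distribution while setting your offsets. Finding only a few would be ordinary and would not change this plan.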